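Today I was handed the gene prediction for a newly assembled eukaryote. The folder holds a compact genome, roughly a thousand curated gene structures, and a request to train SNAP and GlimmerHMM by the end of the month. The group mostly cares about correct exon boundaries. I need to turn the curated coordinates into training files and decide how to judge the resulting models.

My instinct is to export once, since the exons are identical either way. But the flanks train the intergenic model, and their length may count as much as my gene total. SNAP could lose up to around ten exon points with long ones, whereas GlimmerHMM might slightly prefer them. The cause is unproven and the evidence slim, so I should measure this before touching finer settings.

I will lock away one chromosome's genes and pick separate tuning genes. The rest get exported with 250, 500 and 1,000 bases each side, with coordinates shifted and gene lists checked for losses. Both programs get trained on each export and run over the tuning chromosomes.

I will score inside curated coding spans only, because other predictions might be real. Exons need both ends right. Correct over reference gives sensitivity, and correct over predicted gives specificity. Whole-gene scores could hide the effect.

Each program then gets its own best length. If that choice survives resampling the training genes, I will score the locked chromosome once.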